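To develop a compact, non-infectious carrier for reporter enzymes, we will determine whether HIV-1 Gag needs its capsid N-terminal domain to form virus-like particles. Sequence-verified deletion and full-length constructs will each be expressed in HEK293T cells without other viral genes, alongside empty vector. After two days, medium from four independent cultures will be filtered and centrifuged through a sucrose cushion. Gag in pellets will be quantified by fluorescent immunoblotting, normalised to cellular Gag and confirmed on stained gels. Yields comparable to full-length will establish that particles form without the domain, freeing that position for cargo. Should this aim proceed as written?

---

Is the idea plausible? I think so. Membrane binding comes from matrix, and the main assembly contacts come from the capsid C-terminal domain, SP1 and nucleocapsid. Budding uses p6. All are retained, and Gag alone is not infectious.

Could the measurement misstate how much Gag is released? The deletion might remove an antibody epitope, but normalising to the same protein in cells and checking stained gels largely covers that. Four cultures should reveal ordinary transfection scatter. Filtration removes cells and large debris, and the cushion leaves most soluble protein behind.

So what does a strong pellet band tell me? It shows that Gag left the cells in something small and dense enough to sediment. Must that be an assembled particle? No. HEK293T cells shed vesicles that pass the filter and cross the cushion. The shortened Gag can still bind membranes, cluster and recruit budding machinery. It could leave in irregular vesicles or membrane fragments without building a proper shell. Would the controls notice? Empty vector has no Gag to load into vesicles, so its blot is blank either way. The stained gel examines the same pellet and says nothing about its structure.

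Does comparable yield make this worry negligible? It argues against a trickle of passive release. But the deleted domain helps set lattice packing and curvature, so efficient release of malformed material remains a real risk. That matters for a compact carrier. I expect some particles to form, but I am much less sure that they will be regular or account for most of the signal.

I would proceed with one change to the success criterion. Examine both constructs' pellets by electron microscopy, ideally cryo-EM, and require enveloped particles with a visible Gag layer and a usable size range. Yield alone should be reported as release of pelletable Gag, and should not yet be taken to free that position for cargo.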